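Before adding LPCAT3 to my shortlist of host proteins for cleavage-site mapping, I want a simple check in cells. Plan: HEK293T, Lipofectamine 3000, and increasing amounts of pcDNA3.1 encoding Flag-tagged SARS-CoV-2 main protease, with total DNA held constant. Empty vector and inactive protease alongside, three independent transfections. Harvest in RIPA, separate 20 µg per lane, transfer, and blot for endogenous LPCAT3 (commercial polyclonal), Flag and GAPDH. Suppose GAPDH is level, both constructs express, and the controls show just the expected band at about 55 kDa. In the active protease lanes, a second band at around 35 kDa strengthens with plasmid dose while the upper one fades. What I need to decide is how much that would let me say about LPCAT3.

Let's start with whether we could see endogenous protein being lost. HEK293T cells typically transfect at roughly 70–90%, so the untransfected minority leaves a floor under the 55 kDa band without hiding its decline. Expressed protease plausibly reaches micromolar levels, probably well above LPCAT3, and has a day or two to work. Even a few cuts per enzyme per hour would suffice.

Could cutting instead happen after lysis? Ordinary inhibitor cocktails may not stop this protease. However, a few microlitres of cells in 150 µl of RIPA are diluted roughly fiftyfold, while cold, detergent and weaker dimerisation should slow it further. We are comparing about 30 minutes under poor conditions with at least 24 hours under good ones. Lysis would have to expose a much better site to reverse that, which is possible but unlikely.

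Could the 35 kDa band be something else? The Flag protease is about that size, but the inactive version would also show any antibody cross-reaction, and that would not explain the fading upper band. The missing 20 kDa or so may simply lack the epitopes. What we cannot exclude is cutting by a host protease activated downstream.

We could therefore say that main protease expression causes dose-dependent cleavage of endogenous LPCAT3 in these cells, requiring its catalytic activity. That is enough to shortlist it. Direct cleavage and the site are questions for the mapping work, and relevance during infection remains untested.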